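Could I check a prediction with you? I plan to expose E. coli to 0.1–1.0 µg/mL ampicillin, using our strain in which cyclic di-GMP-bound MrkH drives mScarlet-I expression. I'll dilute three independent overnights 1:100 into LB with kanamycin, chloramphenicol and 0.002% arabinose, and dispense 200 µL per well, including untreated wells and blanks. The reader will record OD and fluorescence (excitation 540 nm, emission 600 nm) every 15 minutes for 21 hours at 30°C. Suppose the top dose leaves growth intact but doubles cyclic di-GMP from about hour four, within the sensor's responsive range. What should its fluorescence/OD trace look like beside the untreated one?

If this experiment misled you despite clean blanks and normal untreated wells, the likeliest place would be between cyclic di-GMP binding and the light you collect, because neither control shows what ampicillin does to the reporter itself.

One possibility is that the drug changes mScarlet-I brightness directly. However, 1 µg/mL is only about 3 µM, ampicillin doesn't absorb at 540 or 600 nm, and the chromophore is sheltered inside a protein barrel in the cytoplasm. Mimicking or masking your response would take a brightness change of tens of percent, with no plausible mechanism here, so I would dismiss it.

A normal growth curve could also hide some cell elongation. OD still roughly follows biomass in moderately elongated cells, though, so fluorescence/OD remains a reasonable measure of reporter concentration. With growth intact, this is unlikely to rival a doubling.

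The step that does shape the trace is reporter accumulation. The protein must be transcribed, translated and matured, and it then persists. Both cultures carry similar amounts at hour four, and the ratio changes only as new protein outweighs that pool. Limited oxygen in dense 200 µL cultures may slow maturation further, but similarly growing wells will experience this about equally. It should delay the separation without removing it.

I would expect the traces to overlap for the first four hours, noisily at first while OD is low. The treated trace should then pull gradually above the untreated one, becoming distinguishable at roughly hours five to seven, and stay higher through hour 21, with the gap levelling off as expression slows in stationary phase. If promoter output is proportional to cyclic di-GMP, the ratio will climb towards two and probably fall somewhat short. The exact value depends on the sensor's response curve and basal expression, but the prediction is a delayed, sustained increase.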